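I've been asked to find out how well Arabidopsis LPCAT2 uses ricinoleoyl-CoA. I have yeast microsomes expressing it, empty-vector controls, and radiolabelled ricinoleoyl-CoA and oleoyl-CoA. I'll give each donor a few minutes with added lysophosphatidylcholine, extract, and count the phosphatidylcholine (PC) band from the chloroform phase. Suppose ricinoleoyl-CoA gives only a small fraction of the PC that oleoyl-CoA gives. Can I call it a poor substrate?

Extraction sends PC and free fatty acids into the chloroform and leaves acyl-CoA with the aqueous phase and protein, so a count is only fair if it covers the place where the product lands. That causes trouble when LPCAT2 runs in reverse in yeast microsomes. There, nearly all ricinoleate released from PC becomes free acid, and I would have to add it to the acyl-CoA to avoid making the favoured group look unused.

But I'm supplying acyl-CoA and lysophosphatidylcholine, so my reaction runs forward. The product is PC, and it sits in the very phase I'm counting. Any free acid here is donor that was hydrolysed, and adding it would inflate the activity.

Could that hydrolysis starve the enzyme? The microsomes do break down ricinoleoyl-CoA, but too slowly to deplete it in a short assay. Nor does the preference for ricinoleate in reverse imply a preference going forward.

I'll count the PC band as planned, subtract the control, and report a low value as real, poor use of ricinoleoyl-CoA.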